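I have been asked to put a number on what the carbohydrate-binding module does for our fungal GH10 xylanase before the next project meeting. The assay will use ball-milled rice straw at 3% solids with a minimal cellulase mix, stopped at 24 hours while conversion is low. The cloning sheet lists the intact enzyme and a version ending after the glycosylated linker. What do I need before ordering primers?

A quick ratio from those two proteins could make the module look about four times more useful than a comparison with the bare catalytic domain would. The leftover linker can itself hurt performance on straw, most likely by sticking to it nonspecifically. Not every lab gets the same result, so I need to look for this in ours, and an isolated xylan assay won't show it.

I'll make the bare domain as well, express all three in one host, and digest well below the lowest measured melting temperature. Replicate titrations from 0 to about 60 nmol per gram of glucan will give me D, the dose reaching a set glucose yield. I want several targets, each with error estimates.

If the truncations match within error, I can quote either against the intact enzyme. If they separate, I'll present D(bare)/D(intact) as the net gain from module plus linker, and D(linker form)/D(bare) as the linker's apparent effect, without calling anything the module's pure contribution. Either way, I'm ordering primers for both cuts.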